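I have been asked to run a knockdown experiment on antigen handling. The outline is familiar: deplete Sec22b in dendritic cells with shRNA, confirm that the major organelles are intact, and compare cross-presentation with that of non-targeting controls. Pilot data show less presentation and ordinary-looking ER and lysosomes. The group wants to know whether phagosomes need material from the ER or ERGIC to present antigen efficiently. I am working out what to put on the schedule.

What else could this hairpin take away? Our panel cannot see storage endosomes, which may all but vanish after Sec22b knockdown. They contain insulin-regulated aminopeptidase (IRAP), and cells without IRAP rush phagosome maturation and cross-present badly despite continued ER delivery. I could end up crediting the wrong pathway.

My priority is therefore to image IRAP and syntaxin 6 together with Sec22b. I will add GM130 to follow the Golgi, TAP1 as a reference that should not move, and EEA1 for selectivity if channels permit. Both conditions get the same confocal settings, no saturation and a minimum of ten planes.

Uneven silencing helps me here. With one point per cell, I can graph each mean intensity against Sec22b. If the compartment is being lost, IRAP and syntaxin 6 should track Sec22b closely, EEA1 should track it weakly, and GM130 may run the opposite way. If both storage markers stay normal, I can probably set this worry aside.

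Some syntaxin 6 belongs to the trans-Golgi network, so could it merely have moved? Using sum projections, I will calculate integrated density per area outside the Golgi, divide by the corresponding value inside, and compare conditions.

Depletion would commit me to a functional test: a 20-minute ovalbumin bead pulse, chases of zero and 40 minutes, then flow cytometry of isolated phagosomes for LAMP1, Rab7 and surviving ovalbumin. Premature marker gain with quicker degradation would look like IRAP deficiency. Phagosomal calnexin will answer the ER question separately. I want IRAP-knockout cells alongside, because an inhibitor reduces presentation without reproducing the maturation change.

Finally, I need resistant Sec22b to bring back endosomes and presentation, or a Sec22b knockout to agree. The depletion is known only from mouse marrow-derived cells and one possibly off-target hairpin, without rescue. I cannot assume that it causes our defect.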